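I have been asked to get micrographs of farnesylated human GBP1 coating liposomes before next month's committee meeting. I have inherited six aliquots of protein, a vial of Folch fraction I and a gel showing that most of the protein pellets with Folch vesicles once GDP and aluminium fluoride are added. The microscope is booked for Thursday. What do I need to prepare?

First I must change the lipid to brain polar lipid extract, which supports stable coats. Beside Folch vesicles, activated GBP1 mostly buries its farnesyl groups in its own polymers. Those sediment unaided, so my inherited gel cannot establish binding. More negative charge from 10% phosphatidylserine or PI(4,5)P2 will not rescue Folch, although 25% cholesterol should. Labs differ on this preference, so I will test our vial alongside.

I will mix 10 µM protein with 0.5 mg/ml of 100 nm liposomes in magnesium-containing buffer, then add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF. After 15 minutes at room temperature, I will dilute tenfold and stain, including a sample without lipid.

Before Thursday, I want to see FRET rise on activation, between Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE in the vesicles. On the grids, I am looking for a fringe roughly 28 nm thick that follows each vesicle. Discs around 59 nm wide and short striped stacks are free polymers. I will claim a coat only if fluorescence and images agree.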